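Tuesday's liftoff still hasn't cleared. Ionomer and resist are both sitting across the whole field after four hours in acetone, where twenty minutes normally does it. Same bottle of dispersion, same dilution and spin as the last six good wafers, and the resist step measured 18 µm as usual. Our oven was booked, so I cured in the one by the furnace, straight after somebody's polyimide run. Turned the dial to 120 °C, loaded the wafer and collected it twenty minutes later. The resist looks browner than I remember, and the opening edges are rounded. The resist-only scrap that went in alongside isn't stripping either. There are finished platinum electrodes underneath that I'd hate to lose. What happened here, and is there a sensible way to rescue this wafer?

The oven was almost certainly still far above 120 °C. Polyimide cures typically reach 300 to 350 °C, and ovens take hours to cool. Browning, rounded edges and an insoluble resist-only scrap all say that the resist flowed and then crosslinked. More acetone won't help, but the platinum should be fine, so the wafer is probably recoverable. Plan on replacing the ionomer.

Break up the scrap and test these in order, using the mildest that works:

1. Soak in an NMP or DMSO based remover at 70 to 80 °C for one to two hours, covered in a fume hood. If the resist swells or thins, continue in a fresh bath, overnight if your lab allows. Rinse in IPA, then water. The wafer may lag behind the scrap because the ionomer caps it.
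2. If that stalls, open the skin with a few minutes of oxygen plasma and soak again. Alternating is usually quicker than ashing all 18 µm. Check that the tool accepts your ionomer if it's fluorinated.
3. If solvent does nothing, ash the whole layer in stages, keeping the wafer cool and following progress on the profilometer.
4. Keep piranha as a last resort for thin residue, with trained staff. Platinum decomposes peroxide vigorously, thick organics can react violently, and a titanium adhesion layer can be undercut.

If you have SU-8, polyimide or parylene insulation underneath, plasma and piranha will attack that too, and hot remover may lift it, so test a spare device first. Avoid scraping or hard sonication, which can take the electrodes off.

Once it's clear, give it a short descum and check continuity and isolation. A voltammogram in 0.5 M sulfuric acid, compared with a good electrode, is the best cleanliness check, as the hydrogen adsorption peaks should return with cycling.

For the recoat, use a hotplate or confirm the oven with an independent thermocouple before loading, since the dial only tells you the setpoint.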